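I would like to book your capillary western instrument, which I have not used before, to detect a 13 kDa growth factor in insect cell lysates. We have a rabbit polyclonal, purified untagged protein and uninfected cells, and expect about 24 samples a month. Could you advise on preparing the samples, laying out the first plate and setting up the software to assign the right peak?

For a 13 kDa target, assuming a Simple Western instrument such as Jess or Wes, use the 2 to 40 kDa module with anti-rabbit detection. Allow half a day. A 25 capillary run includes the ladder, so 24 samples plus controls means two plates a month.

Clarify the lysates, measure protein by BCA and dilute in 0.1X sample buffer. Mix four parts sample with one part fluorescent master mix containing DTT, heat at 95 °C for 5 minutes and load 3 µL. Spin the plate for 5 minutes at 1,000 g to remove bubbles.

On the first plate, test infected and uninfected lysates at 0.05, 0.2 and 1 mg/mL against antibody at 1:25 and 1:100. Fill the remainder with a purified protein series (roughly 1 to 1,000 ng/mL), spiked uninfected lysate, and controls lacking primary antibody or lysate. Choose conditions where signal scales with load.

In Compass, check the fluorescent standards and ladder assignments first. Then name your peak using its position in the spiked lysate, with a window of about 10%, and confirm that it is absent from uninfected cells. Don't simply enter 13 kDa, because apparent size often differs in capillaries and can shift in lysate. If possible, also include cells infected with an unrelated virus to exclude cross-reacting viral proteins.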